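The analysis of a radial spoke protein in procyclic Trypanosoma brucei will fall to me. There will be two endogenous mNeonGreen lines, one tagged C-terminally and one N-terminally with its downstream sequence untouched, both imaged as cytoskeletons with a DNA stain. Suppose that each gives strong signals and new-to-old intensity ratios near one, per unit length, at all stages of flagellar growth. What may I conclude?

I'd be inferring a natural timetable from modified molecules, which goes wrong if the modification lifts a normal delay. A C-terminal fusion can do this in trypanosomes, staying axonemal but losing its enrichment in the old flagellum. The suggested causes are replacement of the regulatory 3′ untranslated region and interference by the tag with protein contacts.

For that artefact to explain my result, the evenness would have to depend on altering that end of the gene. Yet the N-terminal line has its native 3′ region and a free C-terminus, and would be giving the same answer. This is the circumstance in which equal brightness carries its ordinary meaning. I'll show the two plots and, if they come out as supposed, report that they support incorporation during axoneme assembly.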